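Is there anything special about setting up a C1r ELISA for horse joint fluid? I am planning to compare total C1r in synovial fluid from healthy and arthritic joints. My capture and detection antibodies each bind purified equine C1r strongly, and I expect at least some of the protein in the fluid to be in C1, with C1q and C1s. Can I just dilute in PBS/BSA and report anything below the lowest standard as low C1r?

Diluting and reading against purified standards is the normal routine, but it assumes that your pair recognizes C1r equally well in the sample. That assumption fails for one human C1r nanobody sandwich. Both binders recognize purified C1r/C1s tightly in calcium, yet serum reads negative until EDTA is included. Horse joint fluid and your antibodies are some distance from that case, so treat it as a reason to test.

Pool some spare fluid and deplete a portion of C1r, preferably with an independent antibody. On one plate, run the pool, the depleted portion and a non-saturating dose of purified C1r in duplicate, each with and without 5 mM EDTA. The human assay works with serum at 1:100, but your fluid may need less dilution.

You are looking for a stronger signal from the pool, with depleted fluid still near blank and purified C1r still detected. If you get all three, use EDTA for both groups of horses, after checking recovery and agreement between dilutions. If you do not, stay with PBS/BSA and examine other causes of poor signal, starting with viscosity.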